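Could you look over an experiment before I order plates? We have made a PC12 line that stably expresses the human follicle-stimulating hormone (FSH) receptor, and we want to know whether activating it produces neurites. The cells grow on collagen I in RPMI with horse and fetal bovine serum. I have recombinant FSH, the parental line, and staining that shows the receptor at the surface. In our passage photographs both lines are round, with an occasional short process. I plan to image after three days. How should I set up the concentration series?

Most people would grow the cells in ordinary medium, add the hormone and compare with vehicle, and that is the right plan here.

Extra precautions become necessary when a host makes the ligand for its new receptor. PC12 cells release dopamine, so a line carrying the D1 dopamine receptor extends neurites unprompted. Such a line needs an antagonist during growth, followed by washout and dopamine depletion with reserpine during the assay. Your receptor responds to FSH, a pituitary hormone that PC12 cells do not make, and your cultures look like the parent line. You can proceed as usual.

1. Keep passaging both lines in your present medium.
2. Plate them on collagen I at the same density, sparsely enough to trace individual neurites, and let them attach overnight.
3. Prepare a broad FSH dilution series around the supplier's stated active range, keeping the vehicle and serum lot constant.
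4. Treat replicate wells of both lines with each concentration or with vehicle. The parental cells will show whether a response requires the introduced receptor.
5. Include nerve growth factor wells to confirm that both lines can extend neurites. Without these, a flat FSH curve would be hard to interpret.
6. At 72 hours, photograph fields at preset positions. With treatment labels hidden, measure total neurite length and divide by the number of cells.
7. For each line, calculate the response as length per cell with FSH minus length per cell with vehicle.
8. Repeat on separate passages, plot response against log concentration, and estimate the half-maximal concentration if the curve reaches a plateau.

Outgrowth that rises with concentration in the receptor line, and is absent from the parent line, would support the conclusion that activating this receptor produces neurites.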